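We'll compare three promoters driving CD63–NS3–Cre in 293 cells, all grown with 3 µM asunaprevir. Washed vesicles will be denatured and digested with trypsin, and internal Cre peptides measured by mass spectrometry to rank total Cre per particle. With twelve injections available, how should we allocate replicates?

Blocking a reaction during production can spoil an experiment that needs it to resume later, since purified material may stay unprocessed. These vesicles do that for unknown reasons: Cre loaded under inhibitor remains tethered despite warming, so soluble cargo calls for drug-free production.

Your measurement has no such need. Denaturation and trypsin yield the same internal peptides from attached and free Cre, and total loading is what you want to rank.

Keep the protocol as written. Run four independent transfections per promoter, with one injection each. Include all three promoters on every production day, randomise the injection order, and compare Cre per particle with day as a blocking factor.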